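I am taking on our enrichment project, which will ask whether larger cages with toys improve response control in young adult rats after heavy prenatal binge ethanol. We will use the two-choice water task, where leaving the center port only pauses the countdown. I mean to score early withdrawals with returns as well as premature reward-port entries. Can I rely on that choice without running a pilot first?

Yes, I can. In this task, such exposure increases withdrawals with returns in at least one strain, most clearly at long holds, without clearly raising entries. Entries alone would miss that effect, and scoring both needs only our timestamps. Whether enrichment helps is what the experiment will find out. Reading the events as impulsivity would take video or activity evidence, since restlessness might look identical. I will count pre-cue returns with no reward-port visit per trial, omit correction trials, and register these "hold breaks" beside entries as a separate main outcome.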